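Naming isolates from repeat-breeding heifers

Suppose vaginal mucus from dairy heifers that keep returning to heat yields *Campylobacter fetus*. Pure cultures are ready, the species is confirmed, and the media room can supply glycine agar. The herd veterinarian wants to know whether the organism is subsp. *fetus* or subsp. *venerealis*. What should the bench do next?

Most people would streak one 1% glycine plate and call any growth *fetus*. However, *venerealis*, including biovar intermedius, can also grow there, so a notifiable infection could be missed. The evidence is scant, and the proportion of tolerant strains is unknown.

1. Submit every isolate for ISCfe1 and *tcyB* testing, because plate calls are presumptive. The first marker indicates *venerealis*, and the second distinguishes intermedius within it. Occasional exceptions occur, so genome phylogeny decides conflicts.
2. If biochemistry must serve for now, plate several genotyped strains of each subspecies, especially intermedius, on house medium containing 0, 1.0, 1.1, 1.2 and 1.5% glycine. Match inocula, duplicate the plates and read them blind, so that the limits are comparable.
3. Try reserving *fetus* for growth above 1.1%. This is not an established improvement, so use the gap the controls actually show, keeping 1% if only *fetus* grows there.
4. Report "undetermined" if ranges overlap or duplicates differ. Even when they look clean, wait for the genotype before finalizing, because small panels can miss tolerant strains.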